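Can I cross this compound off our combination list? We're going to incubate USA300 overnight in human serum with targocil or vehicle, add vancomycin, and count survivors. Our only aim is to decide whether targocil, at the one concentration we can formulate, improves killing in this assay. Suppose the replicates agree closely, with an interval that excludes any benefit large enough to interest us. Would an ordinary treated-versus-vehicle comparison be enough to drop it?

Survivor counts like these reflect everything a compound does in the tube, including how much stays active, how much reaches its target and how the cells respond. Comparing them with vehicle gives the net benefit of adding that compound, which is exactly what you want to know. So yes, the ordinary comparison is enough.

Trouble arises when someone uses the same result to say that accumulating wall teichoic acid plays no part in survival. In USA300 kept in human serum for 16 hours, targocil at 128 µg/ml leaves that polymer above its broth level. A claim about the polymer would therefore need an inhibitor shown to prevent the rise.

Your decision concerns only the compound at your usable concentration. Whether it blocks the rise fully, partly or not at all, it would have failed to improve killing, and a polymer measurement could not alter that verdict.

Compare log survivor counts across independent replicates and report the difference with its confidence interval. If that excludes a useful benefit, cross targocil off the list.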